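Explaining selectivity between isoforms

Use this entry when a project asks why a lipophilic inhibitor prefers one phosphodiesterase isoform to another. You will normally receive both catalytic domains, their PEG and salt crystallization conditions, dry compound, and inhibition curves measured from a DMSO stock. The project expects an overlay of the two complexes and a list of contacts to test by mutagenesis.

1. Choose the stock solvent by its behavior in the drop. Diluted DMSO may release enough precipitate to stop crystals growing, leaving nothing to overlay. Alongside it, test 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, whose surfactant probably retains the compound in micelles.
2. Combine 1 µl protein, 1 µl reservoir and 0.2 µl stock, then equilibrate as usual. This supplies about 0.9 mM inhibitor.
3. Run controls for both solvents and both isoforms, since the formulation has little evidence behind it. Precipitate in protein-free drops implicates the compound, while precipitate in inhibitor-free drops implicates the vehicle or reservoir.
4. Where DMSO gives heavy precipitate, switch vehicle before using less compound, because a partly filled site obscures contacts. Retain DMSO wherever it produces the complex.
5. Calculate an omit map for each structure before comparing them. Crystals can grow without inhibitor, and an empty pocket could be misread as a difference between isoforms.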